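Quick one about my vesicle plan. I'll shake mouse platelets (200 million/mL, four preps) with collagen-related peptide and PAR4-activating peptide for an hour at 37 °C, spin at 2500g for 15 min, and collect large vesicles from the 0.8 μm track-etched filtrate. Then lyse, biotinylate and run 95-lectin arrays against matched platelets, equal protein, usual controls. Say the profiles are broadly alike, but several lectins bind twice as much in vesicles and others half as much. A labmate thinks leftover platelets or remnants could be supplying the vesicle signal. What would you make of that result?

Your labmate's idea deserves a look, because one platelet carries far more protein than one vesicle, and mouse platelets are small. But 2500g for 15 minutes should pellet the great majority, and survivors, roughly 1 to 3 μm across, then face well-defined 0.8 μm pores. A few could squeeze through, especially under pressure, but they are unlikely to supply most of the protein after both steps.

The result also argues against it. Material identical to your platelet reference would pull every ratio toward one. For a lectin to fall to half at equal protein, such material could make up at most about half the sample, assuming a linear signal, and only if the true vesicles bound none of that lectin. Modest carryover would mean your real differences are somewhat larger than measured. The broad similarity is expected anyway, since the vesicles are made from platelet membrane.

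Activated remnants are harder to exclude, because granule release and receptor shedding could change their profile. However, platelet-sized remnants face the same spin and filter, and membrane-bound fragments small enough to pass both are, operationally, part of a large-vesicle preparation. Equal protein loading could also raise signals if vesicles contain proportionally more membrane, but that alone would shift lectins in the same direction, and yours go both ways.

I would read the result as vesicles that broadly retain the platelet glycan profile, with some glycoproteins or glycoforms enriched and others depleted. Leftover platelets are an unlikely explanation, and a quick flow check of the filtrate for platelet-sized CD41-positive events would document that. Since you are using lysates, describe it as a difference in overall glycoprotein composition, which need not mean that surface glycans were remodeled.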